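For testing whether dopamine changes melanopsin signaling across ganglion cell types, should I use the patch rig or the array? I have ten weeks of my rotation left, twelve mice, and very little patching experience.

Use the array. Learning to patch could consume most of your rotation, whereas the array samples many cells at once and avoids washing out their melanopsin responses.

1. Spend two weeks and two mice getting stable recordings. Dark adapt overnight, dissect under dim red light, and perfuse oxygenated Ames' medium at 32 to 34 °C.
2. Use eight mice over five weeks, giving one retina dopamine and the other vehicle to measure rundown. Alternate the order and keep time of day constant.
3. Classify units with brief, dim stimuli. Since blockade may reveal mostly M1 cells, also compare cone-matched, rod-saturating steps of high and low melanopsin excitation, looking for extra late firing without a matching onset increase. This may not work everywhere, so pilot it, ideally against a melanopsin knockout. Then block synapses with about 50 µM L-AP4, 40 µM DNQX and 50 µM D-AP5 while dark adapting again.
4. Give 60 s steps of 480 nm light at roughly 10^12, 10^13 and 10^14 photons/cm²/s, at least five minutes apart. Repeat after ten minutes in 10 to 30 µM dopamine, and after washout. Dopamine oxidizes quickly, so make it fresh with 100 µM ascorbate, also included in the vehicle.
5. Keep two mice and three weeks for repeats and analysis, comparing spike counts and latencies with mouse as the replicate. Accept cells passing either test. Those unresponsive under blockade need dopamine tested without blockers, where circuit effects can contribute.

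The array gives you functional groups, with only tentative M1 or non-M1 identities. Patching is better if you need anatomical types or the photocurrent itself. In that case, ask an experienced patcher to use your spare mice on one type, such as M4.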